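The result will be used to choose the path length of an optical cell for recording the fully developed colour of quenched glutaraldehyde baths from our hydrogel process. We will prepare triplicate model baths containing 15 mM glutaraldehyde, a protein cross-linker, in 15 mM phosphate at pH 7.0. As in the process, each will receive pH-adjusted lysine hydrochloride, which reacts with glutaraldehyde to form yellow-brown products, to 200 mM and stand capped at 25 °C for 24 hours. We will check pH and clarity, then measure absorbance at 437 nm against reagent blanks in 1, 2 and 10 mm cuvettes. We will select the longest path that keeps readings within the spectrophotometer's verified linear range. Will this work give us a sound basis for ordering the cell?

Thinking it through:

Lysine will be in large excess from the moment we add it. At 15 mM, glutaraldehyde supplies 30 mM aldehyde groups, while 200 mM lysine supplies 400 mM amino groups. Most of those are protonated at pH 7, but the free form is replenished as it reacts, so a small dosing error should hardly affect the colour. Capping also keeps evaporation from concentrating the products.

The reaction does release protons as those amines are consumed. Our phosphate has only about 6 mM of its basic form to take them up, and lysine buffers poorly near neutrality, so the pH could fall appreciably and slow the browning. That would matter if we wanted the greatest colour chemically possible. However, we want the colour that a bath reaches under process conditions, and we are using the process quench and standing time. Acidification is part of what we should reproduce, and the pH check will record it. Stronger buffering could give us a darker solution than the cell will ever see.

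Next, the coloured products could leave solution as polymer. Settled material would remove colour, while suspended particles would scatter light and inflate the reading. With so much lysine, growing chains should tend to end in charged, soluble groups, and the clarity check covers the remaining possibility. The blanks remove any absorbance from the lysine stock itself.

At the instrument, a dark bath could transmit so little that stray light flattens the response. Our paths span a factor of ten, so a bath reading 8 per centimetre, for example, would be unusable at 10 mm but give 1.6 at 2 mm and 0.8 at 1 mm. Because we are measuring undiluted samples against a verified linear range, we would recognise an excessive reading, and we need no assumption about how the colour behaves on dilution.

We can be reasonably confident that this work will give a sound basis for ordering the cell, and should go ahead as planned.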